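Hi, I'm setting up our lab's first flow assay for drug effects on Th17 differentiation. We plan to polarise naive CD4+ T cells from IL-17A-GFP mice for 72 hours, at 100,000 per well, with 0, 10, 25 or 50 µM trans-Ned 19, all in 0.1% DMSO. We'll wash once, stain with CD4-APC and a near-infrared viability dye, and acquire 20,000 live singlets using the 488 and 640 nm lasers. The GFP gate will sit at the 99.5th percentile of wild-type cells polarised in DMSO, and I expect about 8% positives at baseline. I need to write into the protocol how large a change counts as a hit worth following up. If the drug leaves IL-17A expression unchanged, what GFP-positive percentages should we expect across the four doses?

My first thought is about 8% at every dose, but that assumes a gate set on DMSO-treated cells also fits drug-treated cells. I need to consider what could move cells across it without changing IL-17A.

Solvent is matched, dead cells and doublets are excluded, and APC and the near-infrared dye should contribute almost nothing to the GFP channel. Counting noise is small, with a standard error of √(0.08 × 0.92/20,000) ≈ 0.0019, or 0.19 percentage points.

The compound itself gives me more pause. Ned 19 is fluorescent and labels acidic compartments in living cells, so one wash may not remove it. It is excited mainly in the ultraviolet, which argues against a strong signal at 488 nm. Still, after 72 hours at up to 50 µM, weak excitation of accumulated drug or extra autofluorescence from altered lysosomes could matter. The DMSO wild-type control would reveal neither.

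That gate admits 0.5% of negative cells, and a modest shift could admit many more. Purely as an illustration, if it admitted 5%, the roughly 92% of cells that are negative would add 0.92 × (5 − 0.5) ≈ 4 points. That could look like dose-dependent enhancement or conceal real inhibition.

So I expect about 8% in vehicle and roughly 8% at 10, 25 and 50 µM once background is accounted for. I'm confident of that, but unsure whether your fixed gate will read flat or drift upward with dose. I would therefore polarise wild-type cells at every dose and set each gate from its matched control. I would provisionally define a hit as a dose-related change of at least a quarter of baseline, 8 × 0.25 = 2 points, that exceeds vehicle-well variation and repeats in cells from three mice.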